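A hasty reader of weak interferon staining might decide that sooty mangabey blood cells barely respond to inactivated virus. But the stain sees only protein trapped after secretion is blocked. These monkeys respond quickly and briefly, so a late block finds little left to trap.

Fly larvae set a similar trap. Disabling the trafficking protein dynamin impairs fat export from the gut, and droplets pile up within hours. A day later they are scarce, possibly because uptake fails too. Both responses fade while the experimenter waits.

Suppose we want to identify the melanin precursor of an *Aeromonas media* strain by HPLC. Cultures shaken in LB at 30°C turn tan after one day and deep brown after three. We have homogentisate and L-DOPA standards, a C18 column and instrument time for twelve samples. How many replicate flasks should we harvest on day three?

Every replicate would share one late look at a changing process, and repetition cannot recover something that has already disappeared. Homogentisate corresponds to the interferon and the droplets, although it probably vanishes by oxidizing into products that keep forming pigment. Twelve flasks could agree on its absence and wrongly exclude pyomelanin, the pigment it makes.

Sample when browning first shows, because free homogentisate can be nearly gone while colour is still deepening. Spend the twelve samples on four flasks, each sampled at first colour and about twelve hours either side. Expect the middle samples to carry most of the signal.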